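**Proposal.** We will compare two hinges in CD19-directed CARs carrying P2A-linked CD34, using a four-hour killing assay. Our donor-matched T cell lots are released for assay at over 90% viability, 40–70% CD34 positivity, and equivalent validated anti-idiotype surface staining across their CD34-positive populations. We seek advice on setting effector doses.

**Review.** Dosing by a linked marker would infer a finished product from an indirect sign, which can remain normal after the product fails. In testis sections, for instance, junction proteins can appear correctly placed although the barrier they form is leaking. With CARs, one construct can express CD34 but almost no receptor, creating a false hinge effect. That is why unstainable binders call for a CD3ζ blot first.

The error requires marked cells to differ in receptor content, however, and your release criteria exclude this. Anti-idiotype staining detects the CAR itself at the surface, so a blot is unnecessary. Dilute the lots to a common CD34-positive fraction with the donor's untransduced cells, and calculate effector-to-target ratios from CD34-positive counts.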